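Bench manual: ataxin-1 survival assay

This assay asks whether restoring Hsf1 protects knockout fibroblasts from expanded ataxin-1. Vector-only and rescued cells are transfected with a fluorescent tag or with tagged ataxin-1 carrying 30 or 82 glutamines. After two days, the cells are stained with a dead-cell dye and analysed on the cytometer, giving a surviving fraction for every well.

1. Include a mock transfection, with reagent but no DNA, for each derivative. Hsf1-deficient cells may be killed even by control proteins, and only testing will show whether yours are.

2. Divide tag, Q30 and Q82 survival by the same derivative's mock survival. Dividing straight by a toxic control would mask both sensitivity and rescue.

3. Switch to the tag as the reference only when it matches mock in every derivative. Otherwise, report all three mock-based values so that control deaths remain visible.

4. Attribute toxicity to the expansion only where Q82 falls below Q30, since shared losses suggest general expression stress.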